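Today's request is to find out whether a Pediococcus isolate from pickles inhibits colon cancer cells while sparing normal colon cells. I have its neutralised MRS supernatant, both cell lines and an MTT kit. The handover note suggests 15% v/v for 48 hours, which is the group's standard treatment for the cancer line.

I cannot assume that 15% suits both. MRS tolerance can vary tenfold, with about 3% halving the signal in sensitive BEAS-2B cells, and I don't know where mine fall. A matched control won't help if broth has already wrecked it.

I'll titrate sterile, pH-matched MRS on each line for 48 hours, from 4% down to 0.0625%, going higher if tolerated. Only doses leaving both around 90% of untreated viability or above qualify. At those doses, I'll divide supernatant viability by broth viability and compare the lines.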